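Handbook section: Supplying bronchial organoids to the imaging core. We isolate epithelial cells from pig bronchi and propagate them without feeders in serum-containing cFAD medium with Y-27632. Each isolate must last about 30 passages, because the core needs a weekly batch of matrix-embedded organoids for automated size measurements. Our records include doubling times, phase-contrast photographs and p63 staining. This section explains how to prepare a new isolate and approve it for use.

1. Keep the cells at 2% O₂ and 5% CO₂, balance nitrogen, humidified at 37 °C, from the day of isolation. After about 30 passages in an ordinary incubator, they yield organoids that almost always disintegrate. Lowering oxygen after embedding will not save them.
2. Propagate on collagen I in 3:1 DMEM:F12 with 10% serum, cFAD supplements and 10 µM Y-27632. Serum-free substitutes may not sustain expansion.
3. Freeze vials periodically, since nobody knows at which passage trouble starts.
4. Move embedded cells to ambient oxygen for differentiation, retaining Y-27632. This pairing favors large, intact organoids.
5. Approve each donor by following pilot organoids at the working passage for at least three weeks, with and without inhibitor. Check integrity, then stain separately for cilia and mucins, expecting less than in young cultures. Doubling times, photographs and p63 cannot justify approval, because they look normal in stocks destined to fail.

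Do not skip the pilot. Support for this procedure is limited, and 2% is a working value that has not been optimized.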